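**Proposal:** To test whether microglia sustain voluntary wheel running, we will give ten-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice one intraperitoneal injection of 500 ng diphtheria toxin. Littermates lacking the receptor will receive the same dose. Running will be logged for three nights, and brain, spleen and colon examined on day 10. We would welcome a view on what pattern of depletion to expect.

**Review:** Most readers will ask about nonspecific toxicity, but your injected littermates cover that. My concern is that the treatment travels everywhere, while its selectivity rests on markers known from one organ. Elsewhere, such markers can belong to other cells, whose behaviour is then mistaken for the target's. In zebrafish jaws, for instance, the bone dye calcein also stains dead caps on skin spikes, and their shedding passes for mineral loss.

Here the overlooked cells are lung interstitial macrophages, which express both driver genes strongly. I expect reduced microglia by 72 hours, with the lung population depleted from the first day. Your tissue list would miss this, and any change in running would be ascribed to microglia, although a lung contribution is untested.

About a tenth of your dose is enough to remove these cells. Please pilot 0, 50, 150 and 500 ng, choose tissues from expression across the body, and sample on days 1, 3 and 7. If no dose affects microglia alone, add a 50 ng running group, after confirming lung depletion with intact microglia throughout the recording window.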